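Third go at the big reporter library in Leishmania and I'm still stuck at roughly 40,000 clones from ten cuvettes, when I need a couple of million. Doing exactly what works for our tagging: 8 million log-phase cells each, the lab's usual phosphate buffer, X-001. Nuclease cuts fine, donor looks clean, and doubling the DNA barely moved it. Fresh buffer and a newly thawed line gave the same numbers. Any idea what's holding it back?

My best bet is the homemade buffer, together with too few cells. You're getting one clone per 2,000, which is normal for that buffer and ample for tagging, but two million clones at that rate takes four billion cells. The flat DNA response suggests donor isn't limiting, and you've already excluded stale buffer and a tired line.

Switch to Lonza's Basic Parasite Nucleofector kit, including its cuvettes, and keep X-001. Resuspend 100 million washed cells in 100 µL of reagent, and add 20 µL of water containing 10 µg of linearised donor and 10 µg of guide template, if you use one. Get cells into 20 to 50 mL of warm medium immediately, and allow at least six hours before selection.

With the site cut, efficiency can approach 1%, so two to four cuvettes could do it. That figure is for Cas12a in L. mexicana and may not hold in your line, so pilot one cuvette alongside your usual buffer and scale from that.

If the kit disappoints, check delivery and survival, and try another program such as U-033. A fluorescent plasmid and a live count the next day will separate poor uptake from killing.

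If uptake and survival are good, look at integration. Check that the nuclease is active when the donor arrives and that the homology arms sit close to the cut. Arms beyond about 60 nucleotides are unlikely to help once the site is cut.

Score each condition by dilution plating before the cells multiply, and check your plating efficiency without drug, since you could be undercounting. If yields still fall short, build sublibraries over several days, or use episomes if variable copy number is tolerable.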